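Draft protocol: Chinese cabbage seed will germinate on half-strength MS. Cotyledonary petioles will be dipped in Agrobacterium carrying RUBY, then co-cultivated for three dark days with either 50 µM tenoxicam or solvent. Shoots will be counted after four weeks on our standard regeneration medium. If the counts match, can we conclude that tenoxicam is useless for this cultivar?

Comments: The draft tests one moment of delivery but proposes a verdict on the compound. A treatment that prepares tissue for a challenge can look inert if it arrives together with that challenge.

Here the drug first meets explants that are already inoculated. Matching counts are expected, and you could discard something useful. Given during germination, tenoxicam yields roughly 40% more shoots, perhaps because defences must fall before bacteria arrive. Evidence is limited, so confirm this in your cultivar.

1. Germinate seed on 50 µM tenoxicam or solvent, and omit the drug from all later media.
2. Use three replicates of 50 explants per treatment, adding uninfected explants to measure what infection costs.
3. Since infection raises the auxin optimum, test your usual NAA and several higher levels on inoculated explants, holding cytokinin constant.
4. Compare shoots per explant at 25–30 days before judging the compound.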